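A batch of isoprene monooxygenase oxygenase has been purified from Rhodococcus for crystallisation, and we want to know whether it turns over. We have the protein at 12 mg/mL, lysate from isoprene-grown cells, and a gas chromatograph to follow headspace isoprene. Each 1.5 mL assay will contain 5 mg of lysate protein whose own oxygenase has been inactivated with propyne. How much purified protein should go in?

Isoprene disappears only when oxygenase works with the lysate's reductase, ferredoxin and coupling protein. Therefore:

Measured rate = background + turnover rate per complex × number of working complexes.

While partners are plentiful, each addition of oxygenase makes more complexes. Once they run short, surplus oxygenase probably divides them among incomplete complexes. The total rate can then fall, so a generous addition can make good protein look dead.

Partner supply scales with lysate protein, so the dose should too:

Starting oxygenase mass = 0.1 × lysate protein mass = 0.5 mg.

This factor is empirical and thinly supported, and 2.5 times as much can already fail. Test 0.125, 0.25, 0.5 and 1 mg at constant lysate, starting each reaction with NADH. Include inhibited lysate alone, mock-treated lysate and a buffer blank. Also add 1 mg to mock-treated lysate, where a drop reveals inhibition by the preparation.

Subtracting background and dividing by dose gives:

Apparent specific activity = (rate with oxygenase − inhibited rate) / mg added.

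Use only doses where the rate rises proportionally. The value still depends on partner supply.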